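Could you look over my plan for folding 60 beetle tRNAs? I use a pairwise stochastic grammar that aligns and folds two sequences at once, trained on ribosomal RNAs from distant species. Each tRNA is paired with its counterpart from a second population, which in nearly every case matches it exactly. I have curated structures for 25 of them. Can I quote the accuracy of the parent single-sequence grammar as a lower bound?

No, because an exact match can make the prediction worse. Training on diverged homologs can teach a grammar that conserved positions tend to pair. Your matching sequences are conserved even in their loops, which invites extra pairs. Expect about the same sensitivity as single-sequence folding, but a positive predictive value (PPV) that may be up to about ten points lower.

Evidence for that size is narrow, and the explanation has not been tested separately, so check with your curated structures.

1. Train both grammars on the same structures.
2. Fold each curated tRNA alone, against itself, and against a diverged homolog, scoring only the beetle target.
3. Report sensitivity (correct/reference pairs) and PPV (correct/predicted pairs) separately.
4. Divide sensitivity by PPV to get predicted pairs per reference pair. If self-comparison raises this ratio while sensitivity stays flat, the model is overcalling.

For the final predictions, the change that matters most is to find partners of about 55–80% identity, which can improve both measures substantially. Wherever you have only an exact match, fold the tRNA alone.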